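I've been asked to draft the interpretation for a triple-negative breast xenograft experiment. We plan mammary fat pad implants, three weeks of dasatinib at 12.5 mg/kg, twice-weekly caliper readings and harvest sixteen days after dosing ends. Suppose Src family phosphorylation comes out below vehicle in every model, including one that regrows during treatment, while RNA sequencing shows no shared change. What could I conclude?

There is a long exposure here, followed by a gap far longer than the drug lasts in blood. Such gaps invite the assumption that everything has reset, although elimination says little about chronically treated tissue. On that assumption I'd dismiss the decrease as an artifact, citing the RNA and the regrowth, and could throw away a real drug effect.

Weeks of dasatinib can leave these sites suppressed for one to three weeks, even in regrowing tumors with no common transcriptional response. Nobody knows why, and the evidence is narrow.

I'll check that substrates such as tensin and CDCP1 fall too, along with DDR1 and ephrin receptors, and that tumor size, protein abundance and immune content don't explain it. If that holds, I'll report a lasting footprint of treatment. I won't claim that growth depends on Src, and any claim of continuing direct inhibition must await tumor drug measurements and timed collections.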